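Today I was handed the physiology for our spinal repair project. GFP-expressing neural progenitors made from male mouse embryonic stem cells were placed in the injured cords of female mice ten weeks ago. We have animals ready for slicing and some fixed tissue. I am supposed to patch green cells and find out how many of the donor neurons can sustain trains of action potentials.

I cannot assume that donor neurons stay green. Reporters can switch off during differentiation, even at AAVS1 in human grafts. If that happens as our cells mature, I would miss the best firing neurons. The evidence is sparse, so I will check our line, starting with fluorescence before and after differentiation in culture.

Above all, I need an independent donor marker, and the Y chromosome provides one. I will image native GFP first, calibrated to live slices, then register those images to Y hybridization and NeuN and DCX staining. Picking donor neurons with GFP hidden, I can find each animal's targetable fraction, f, and see whether mature cells are dimmer.

I will patch bright, faint and dark cells, fill them with red dye, note their positions and verify their identity afterward. The proportion firing trains is then f × v + (1 − f) × u, with v measured in visible neurons and u in invisible ones. Without u, I will give bounds using zero and one, and restrict my conclusion to GFP-positive neurons.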